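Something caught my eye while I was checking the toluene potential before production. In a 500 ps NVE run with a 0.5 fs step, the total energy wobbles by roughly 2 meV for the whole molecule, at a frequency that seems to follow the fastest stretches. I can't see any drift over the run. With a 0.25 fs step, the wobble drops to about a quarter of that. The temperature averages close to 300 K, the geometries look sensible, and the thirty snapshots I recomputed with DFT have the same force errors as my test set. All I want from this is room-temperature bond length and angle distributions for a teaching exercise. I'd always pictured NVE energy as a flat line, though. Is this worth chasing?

No, this is what a healthy NVE run looks like. Velocity Verlet and similar integrators conserve a slightly modified energy, so the energy you print oscillates with the fastest motions, here the C-H stretches. The amplitude scales with the square of the time step, which is exactly the factor of four you found. With no drift over 500 ps and DFT checks that match your test errors, you can keep 0.5 fs and start production.

For the distributions, I would do the following:

- Use a Langevin thermostat at 300 K with a friction of about 1 to 5 per ps, because a small isolated molecule shares energy slowly among its modes in NVE.
- Discard the first 10 to 20 ps, then run for 500 ps to 1 ns, saving every 50 fs or so.
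- Pool equivalent bonds and angles, keeping aromatic and methyl C-H separate. If histograms from the two halves of the run agree, you have sampled enough.

Tell the students that classical dynamics omits zero-point motion, so the bond length distributions will be narrower than the real ones, especially for C-H. Your two time step traces would also make a nice addition to the exercise, since many of them will expect a flat line too.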